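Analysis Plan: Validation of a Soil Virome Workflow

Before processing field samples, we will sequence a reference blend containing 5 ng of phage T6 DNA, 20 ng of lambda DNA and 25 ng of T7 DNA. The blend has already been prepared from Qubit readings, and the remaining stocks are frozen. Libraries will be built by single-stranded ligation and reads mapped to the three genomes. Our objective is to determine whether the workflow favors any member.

Expected shares will be adjusted for quantification error before recovery is assessed. T6, like T4, carries glucosylated hydroxymethylcytosine. Qubit seems to report about one third of such DNA, while ligation retains it fairly well, giving roughly two to three and a half times the nominal share. Using the recipe as our benchmark would misattribute that surplus to the kit. We do not anticipate dropout, which is characteristic of multiple displacement amplification.

1. We will remove RNA and free nucleotides from stock aliquots, then measure each by absorbance and Qubit.
2. Each genome's factor k will be its absorbance-to-Qubit ratio divided by the mean ratio for lambda and T7.
3. Its expected share will be km/Σ(km), with m denoting Qubit mass. A provisional k of 3 for T6 gives 25% T6, 33% lambda and 42% T7.
4. An excess consistent with these values will be attributed to pooling.

The provisional factor comes mainly from T4, so our measured value will replace it. Because a modest library penalty may remain, any T6 shortfall will be investigated in absorbance-balanced pools containing either T6 or a less modified counterpart.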